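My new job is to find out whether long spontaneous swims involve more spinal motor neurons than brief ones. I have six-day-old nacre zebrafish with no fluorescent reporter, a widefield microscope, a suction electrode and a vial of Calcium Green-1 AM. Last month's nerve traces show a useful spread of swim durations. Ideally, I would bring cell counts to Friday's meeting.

A rushed count could include interneurons and miss real motor neurons. Opening the cord invites the first error, while a brief soak or severed axons invites the second. Dye apparently enters through motor axons in the muscle, so my dissection must stop at the skin.

My stock will be 50 µg of dye in 20 µL of 1:4 Pluronic F-127:DMSO, diluted fiftyfold in Ringer's for use. I'll anesthetize with 0.02% tricaine, skin both midbody flanks, and give the undamaged muscle sixty minutes in dye, covered. Then I'll wash, apply 0.1 mM α-bungarotoxin, remove the anesthetic, and record the nerve while filming at 20 Hz.

After background subtraction, I'll calculate (F − F0)/F0, averaging ten resting frames for F0. A 10% rise counts as active if it clears the noise between swims. Silent cells need not mean bad loading.

Roughly one labeled cell in twenty may be something else. That estimate is thinly supported and comes from Rhod-2, so I should check it with that dye in a GFP motor neuron line.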